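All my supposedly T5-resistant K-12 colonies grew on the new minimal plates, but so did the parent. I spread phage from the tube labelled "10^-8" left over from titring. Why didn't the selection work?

You almost certainly added too little phage. If that tube is a 10^-8 dilution, even a stock of 10^10 PFU/mL gives only about ten particles in 100 µL, so most cells never met a phage and your colonies are probably ordinary sensitive cells. Growth on minimal medium is itself expected for a prototrophic K-12.

To repeat the selection:

1. Go back to the undiluted stock and spot it on a lawn of the parent to confirm that it clears.
2. Mix about 10^8 cells with 10^9 to 10^10 PFU, with about 1 mM calcium, and allow 15 to 20 minutes at 37°C for adsorption.
3. Plate the mixture, plus a tenfold dilution on a phage-spread plate, alongside cells-only and phage-only controls. Expect a lawn without phage and scattered colonies with it, mostly fhuA mutants.
4. Restreak candidates twice to remove carried-over phage, then cross-streak them against concentrated T5 with the parent alongside. Only the parent should stop at the phage line.

If the parent survives concentrated phage, test the stock on a known sensitive strain and check the genotype, since many laboratory strains already carry fhuA (tonA). If it clears on LB but not on minimal medium, suspect too little available calcium, and select on LB before moving the mutants to minimal plates.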